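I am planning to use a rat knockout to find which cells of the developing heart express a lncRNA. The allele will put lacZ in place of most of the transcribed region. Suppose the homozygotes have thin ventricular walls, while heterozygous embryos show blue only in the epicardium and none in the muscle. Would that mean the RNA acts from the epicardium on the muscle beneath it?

Blue appears where the edited locus yields a transcript that is translated into active enzyme. A knockout phenotype needs only the loss of normal function. I could get the second without the first tracking the native RNA.

That split is known at mouse Hotair, where a near-complete replacement from exon 1 gives the phenotype but fails to report, and a short one from exon 2 does both. Many other mouse lncRNA replacements from exon 1 stain well, so in my rat this is a risk to check.

I will section hearts at one stage and stain heterozygotes, wild-type siblings and a known lacZ-positive line together, with in situ hybridization for the native transcript alongside. RNA confined to the epicardium would validate the pattern and make my idea worth testing. RNA in unstained muscle, with sound controls, would implicate the allele. My first redesign to try would then start in exon 2, with the fuller deletion kept as my sure null.

I will run the RNA comparison before planning any epicardial experiments.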